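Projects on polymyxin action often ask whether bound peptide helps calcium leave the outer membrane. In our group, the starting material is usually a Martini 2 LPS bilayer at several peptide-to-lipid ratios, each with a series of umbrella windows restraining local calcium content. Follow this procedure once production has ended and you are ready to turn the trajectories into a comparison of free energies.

The customary analysis confirms overlap and convergence, then credits any difference to ion binding, but it overlooks a possible change of physical state. Removing calcium can freeze the headgroup layer even without peptide, and higher loadings freeze with less removed. Frozen windows can look well converged while reversing the apparent trend. Steps 2 to 4 matter most.

1. Define ξ = N/(πr²) from a smoothly switched calcium count N in a transmembrane cylinder. Choose r of about 1.2 nm to enclose a small aggregate. Track phosphates as well, because they tend to accompany departing ions.
2. Produce individual time-averaged lateral density maps of calcium, LPS core and headgroup water for all windows. Keep durations identical, since averaging time affects blur. Well-defined spots reveal immobility, most convincingly in water, as LPS is always slow.
3. Evaluate RMSF = √⟨|x − ⟨x⟩|²⟩ for each lipid A phosphate position x over that period. Graph the average against ξ by loading to quantify the motion.
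4. Assign each loading's onset where maps sharpen and RMSF declines. Use an unbiased, peptide-free bilayer as the standard, because biased controls can freeze too. Contrast early and late blocks to establish timing.
5. Construct the profiles with frozen regions marked, and fit F = k(ξ − ξ₀)² + c around each minimum. The preferred density is ξ₀, and a low stiffness k indicates that calcium is readily displaced.
6. Draw conclusions only where every system is mobile, so that like is compared with like. This is a safeguard without formal validation. When no common range survives, or stiffening parallels freezing, state that the two are confounded.
7. Run the same diagnostics on atomistic systems with and without peptide to test the direction. Polymyxins also order LPS experimentally, so an artifact is suspected but unproven. The evidence covers one composition and should not be assumed to extend to Martini 3 or other force fields.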